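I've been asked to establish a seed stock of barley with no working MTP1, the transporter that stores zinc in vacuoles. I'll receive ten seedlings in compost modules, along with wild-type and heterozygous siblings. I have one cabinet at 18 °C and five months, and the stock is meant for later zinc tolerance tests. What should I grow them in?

These plants may be sensitive to something that ordinary growing materials contain. When an input comes along unasked, leaving it out of the protocol doesn't leave it out of the experiment. I remember a shortened DNA-unwinding enzyme that runs with no added ATP, probably because it carries fuel through purification. Further dialysis reveals its dependence.

My stowaway would be the zinc in the modules, and potting on into compost would bring more. If the ears came up empty, I could waste five months and decide that barley needs MTP1 to reproduce under any conditions.

Bread wheat lacking all MTP1 can lose both male and female fertility to the zinc in unsupplemented compost. Even soil with half as much yields no selfed seed. Rice and Arabidopsis mutants appear to tolerate ordinary supplies, though, so barley could go either way.

I'll therefore give six seedlings the wheat rescue: roots washed bare, a 1:1 mix of sand and perlite, and complete feed with just 0.005 µM zinc three times a week. Four will stay in compost, with wild types in both media and heterozygotes as insurance. Higher anther zinc and failed seed set confined to the compost knockouts would support my suspicion.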